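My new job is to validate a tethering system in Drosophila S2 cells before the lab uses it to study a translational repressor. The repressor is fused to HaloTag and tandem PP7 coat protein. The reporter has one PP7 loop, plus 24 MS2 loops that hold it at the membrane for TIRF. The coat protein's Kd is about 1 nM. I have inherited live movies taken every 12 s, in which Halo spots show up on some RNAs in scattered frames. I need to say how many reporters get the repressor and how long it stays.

What stands out is one loop paired with a 12 s interval. Nanomolar affinity suggests minutes of binding, but in live mammalian cells this coat protein stays only about 3 to 4 s, and the loop is repeatedly reoccupied. If fly cells are similar, these movies miss most visits. Bridging the gaps would join different molecules, and demanding continuous signal would reject working reporters. I need two new acquisitions.

For recruitment, I will label with about 100 nM bright far-red Halo ligand and image every 2 s for 5 min. I will expose the protein for 500 ms, which blurs unbound molecules, and the RNA for 300 ms. An mRNA is positive if it colocalises for at least 8 s at least once. I will report fractions for cells with more than 15 mRNAs, beside a no-loop control that should be near zero. Roughly half positive would be reasonable for one loop, though that says nothing about the fraction of time occupied.

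For dwell, I will drop to about 1 nM ligand and 100 ms exposures, starting with frames about 0.3 s apart. After a pilot I will set the interval to a tenth of the mean dwell τ or less. I will segment traces into on and off states with minimal gap bridging, then fit the on times, allowing for the detection limit and truncated tracks. The 8 s filter must stay out of this fit, since a threshold T keeps only exp(−T/τ) of visits, about a tenth here. Off times depend on free protein and labelling, so they will not give me affinity directly.

Then I will vary laser power, which should barely change dwell unless bleaching matters, and try a loop with roughly tenfold weaker affinity, which should shorten visits. If both checks pass and the RNA stays visible, I will read disappearance as dissociation.

The few-second figure rests on one construct in one cell line, and its cause is unknown, so I must measure it afresh for our fusion in S2 cells.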